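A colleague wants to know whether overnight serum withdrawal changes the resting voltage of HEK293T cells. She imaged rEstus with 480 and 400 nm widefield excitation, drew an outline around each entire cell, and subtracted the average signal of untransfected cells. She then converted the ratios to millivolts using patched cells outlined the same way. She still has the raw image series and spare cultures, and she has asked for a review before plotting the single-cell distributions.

Remeasure both channels using only plasma membrane pixels chosen in the 480 nm image. An interior that looks empty at that wavelength can hold compartments that are bright at 400 nm, probably because acidity favors the sensor's neutral chromophore. They add to the denominator without reporting surface voltage, so cells read too depolarized. Near −50 mV, a tenth more F400 means an error of roughly 10 mV.

Neither of her precautions solves this. Untransfected cells contain no sensor, and a whole-cell calibration absorbs only the average internal signal. Differences between cells will still look like voltage. She should proceed as follows.

1. Omit about the first second of illumination, while photoswitching settles.
2. Draw a band as wide as the visible rim at 480 nm. To automate this, apply four 3×3 ridge filters weighted −1, 2, −1 horizontally, vertically, and along each diagonal. Keep each pixel's maximum, apply an Otsu threshold, and verify the masks against manual bands.
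3. Lay the band over the 400 nm image and delete portions that touch internal spots or show poor membrane localization.
4. From identical pixels, calculate R = (mean F480 − background480)/(mean F400 − background400). Take particular care with the background of the weak 400 nm channel.
5. Reanalyze the patched cells by this rule, with matching optics and buffered extracellular pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Individual curves should nearly overlap.
6. Obtain V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting values near either plateau.
7. Treat a spare culture with 1 µM gramicidin. Cells should gather near 0 mV, and strongly positive ones need inspecting for internal 400 nm signal.

Support for this choice of region is qualitative, so she should also try several band widths. If reaching farther inward lowers R, the band needs to be narrower.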